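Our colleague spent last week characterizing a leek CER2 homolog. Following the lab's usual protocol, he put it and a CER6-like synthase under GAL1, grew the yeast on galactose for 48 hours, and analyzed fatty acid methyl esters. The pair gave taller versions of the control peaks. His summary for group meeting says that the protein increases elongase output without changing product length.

The increase stands, but the claim about length is premature. Maize pairs can give this same pattern on galactose despite being able to extend chains, and leek might too. He should rebuild with GPD on high-copy plasmids and culture a wild-type diploid for three days in selective glucose at 30°C. After confirming trace sensitivity with standards, he should look for longer products absent from empty-vector and both single-gene controls, then check another diploid. Meanwhile, his summary should name the promoter, medium, time and strain, and say that they may mask extension.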